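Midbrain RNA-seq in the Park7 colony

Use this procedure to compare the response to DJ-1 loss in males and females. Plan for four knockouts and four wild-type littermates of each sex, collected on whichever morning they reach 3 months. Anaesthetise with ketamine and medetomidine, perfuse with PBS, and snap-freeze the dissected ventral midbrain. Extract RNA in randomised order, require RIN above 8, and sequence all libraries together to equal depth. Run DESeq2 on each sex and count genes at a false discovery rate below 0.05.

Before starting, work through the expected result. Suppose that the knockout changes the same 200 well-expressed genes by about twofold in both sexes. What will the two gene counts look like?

The number of significant genes depends on variability within groups as well as on the true effects, so identical biology could give different counts. Females collected without staging will be at different points in the estrous cycle, and DESeq2 will estimate dispersion separately for each sex. If the females were much noisier, a shared response could appear male-specific.

The size of the margin can be estimated roughly. For well-expressed genes in littermate brain tissue, a coefficient of variation of 10 to 20% is reasonable. With four animals per group, the standard error of the log2 fold change is then about 0.1 to 0.2, so a twofold change lies five to ten standard errors from zero. With 200 true changes among some 15,000 tested genes, the significance threshold falls near 3.4 standard errors. Most affected genes clear it comfortably. To halve the female count, variation would have to reach about 30% across the affected set. The cycle may do that to a few hormone-responsive transcripts, but it is unlikely to do so across 200 ventral midbrain genes, and males have their own variation from dominance and androgen levels.

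Technical noise could also be unequal, particularly if dissection captures different amounts of neighbouring tissue. A badly cut sample could cost either sex some regional markers, but nothing here directs such errors towards females. Randomised extraction, the RNA quality threshold and joint sequencing to equal depth also leave little room for a systematic difference.

The two counts should therefore be similar and close to 200, roughly 180 to 210 in each sex, including a handful of false positives. The lists should overlap extensively, with a few genes passing in only one sex by chance. Under the stated supposition, the procedure will correctly show a shared response to DJ-1 loss.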